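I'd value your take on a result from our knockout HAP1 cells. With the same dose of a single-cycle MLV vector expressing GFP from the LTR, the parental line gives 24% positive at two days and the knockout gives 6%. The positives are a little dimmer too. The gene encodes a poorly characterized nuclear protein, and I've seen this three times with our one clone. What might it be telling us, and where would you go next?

Your protein may help MLV integrate or express its provirus, and the dimmer positives make me lean toward expression. However, three repeats in one clone can't exclude a clonal quirk, and fewer multiple integrations could explain slight dimming.

I'd first re-express the cDNA and test two independent clones or a fresh knockout pool. Compare growth and ploidy too, because MLV needs mitosis, and HAP1 cultures readily turn diploid, which changes size and brightness. If the defect isn't reproduced or rescued, suspect the clone.

Meanwhile, transduce both lines with three doses of nuclease-treated vector and follow GFP on days two, five and ten. Measure vector DNA by qPCR at 24 hours and on day ten, when unintegrated forms have diluted out. Catching up suggests a delay. Normal late copy numbers with less GFP point to transcription or silencing, especially if an HDAC inhibitor narrows the gap. Normal early DNA with fewer late copies points to nuclear access or integration, while less early DNA suggests entry or reverse transcription.

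The most useful follow-up is to compare MLV and lentiviral vectors carrying the same internal promoter. If both work normally, the effect is specific to the LTR. If only MLV suffers, look at mitosis and integration, and if both do, consider a shared entry route or a general expression defect.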